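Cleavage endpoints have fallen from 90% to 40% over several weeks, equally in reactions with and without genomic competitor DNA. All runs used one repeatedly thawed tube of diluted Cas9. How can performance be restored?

Replace that tube, since dilute Cas9 readily loses activity through freeze-thawing and adsorption. The equal decline argues against the competitor being responsible.

1. Compare the old tube with a fresh dilution of concentrated stock, using the same guide and substrate and about tenfold excess RNP. A return to 90% confirms the cause.
2. If both cut poorly, check the guide on a denaturing gel and try a fresh aliquot, followed by new magnesium-containing buffer. If neither helps, get new enzyme.
3. Store concentrated Cas9 in single-use aliquots at −80 °C, or at −20 °C in 50% glycerol. Dilute on the day in low-bind tubes, keeping about 300 mM salt until the guide is added.

Repeat any important comparisons made during the decline, because the active enzyme concentration was changing between runs.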